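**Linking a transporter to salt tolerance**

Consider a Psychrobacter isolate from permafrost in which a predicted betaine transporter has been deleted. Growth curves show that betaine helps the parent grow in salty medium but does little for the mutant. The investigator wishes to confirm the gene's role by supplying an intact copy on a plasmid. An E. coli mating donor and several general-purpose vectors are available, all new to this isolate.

A transconjugant colony forms only when transferred DNA is inherited through many divisions. Efficient conjugation is therefore insufficient. Even the broad-host-range vector pBBR1MCS-2 can fail to replicate in Psychrobacter, while adding a replication module from a native plasmid can make it usable. The failure is thinly documented, and the plain vector has worked elsewhere, so each recipient needs its own test.

Begin with a shuttle combining a Psychrobacter replicon, an E. coli origin, a suitable marker and a transfer origin. Choose a replicon unlike those already in the cell.

Introduce it empty into the transporter mutant, alongside plain pBBR1 if that remains a candidate, and express the yields per recipient. Establishment of the shuttle alone suggests a replication barrier. When both fail, confirm that the donors transfer to a permissive host, then consider selection, restriction and further replicons.

Finally, isolate intact plasmid from purified colonies, and determine the fraction of colonies retaining resistance after antibiotic-free growth as long as the salt assay. Insert the transporter gene only after this validation.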